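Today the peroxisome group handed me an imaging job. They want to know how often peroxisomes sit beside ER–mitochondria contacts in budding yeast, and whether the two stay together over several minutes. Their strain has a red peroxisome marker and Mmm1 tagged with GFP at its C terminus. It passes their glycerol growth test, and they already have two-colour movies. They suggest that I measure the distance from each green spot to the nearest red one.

First I must get a mitochondrial matrix marker into these cells and move the GFP to the C terminus of endogenous Mdm34 or Mdm12. At present, nothing in the movies shows a mitochondrion. About one cell in four with Mmm1 tagged this way has foci that are neither at mitochondria nor accompanied by detectable ERMES partners. A peroxisome beside one might merely be beside the ER, which holds Mmm1, and I would wrongly call it a three-organelle junction. Passing a growth test or having a sensible average count offers no protection.

Next I'll record three colours from the top of each cell to the bottom, with planes 0.2–0.3 µm apart. Before looking at peroxisomes, I'll check every green spot against the matrix signal in single planes. ERMES lies on the outside of the organelle, so neighbouring signals qualify. Spots positive for two subunits will supply my cutoff. Only then will I measure peroxisome distances.

Should the group need to retain Mmm1, each spot must pass the mitochondrial test, preferably backed by another subunit. I'll tabulate the excluded fraction and the fraction of cells involved, especially as the one-in-four figure is tentative outside W303. Their existing movies describe proximity to Mmm1 foci only. A bright or long-lived spot earns no exemption.

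For the time courses, I'll recheck association in every frame, anticipating motion near 0.4 µm per minute. Newcomers must survive a full minute. Spots that join or separate need a minute in both configurations and confirmation in a single plane. A spot still present at the end gives only a lower limit on lifetime.

Finally, I'll compare counts with the usual five or six in glucose, or nine or so in ethanol–glycerol. A shortfall sends me to mitochondrial morphology, spot intensity and protein levels before I infer missing tethers. Even verified spots cannot demonstrate bridging or lipid exchange, and I will miss contacts that lack ERMES.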